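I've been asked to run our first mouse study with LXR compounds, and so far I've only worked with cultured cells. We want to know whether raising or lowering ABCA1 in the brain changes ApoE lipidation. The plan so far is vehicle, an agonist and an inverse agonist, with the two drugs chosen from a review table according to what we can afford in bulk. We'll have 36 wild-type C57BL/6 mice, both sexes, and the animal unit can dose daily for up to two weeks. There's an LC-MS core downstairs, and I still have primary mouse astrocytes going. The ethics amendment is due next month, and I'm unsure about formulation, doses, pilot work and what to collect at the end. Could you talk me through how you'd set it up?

I'd establish brain exposure before buying in bulk. GW3965 is a sensible agonist, but the inverse agonist is the weak point: SR9238 was designed to be liver-selective, and GSK2033 behaves unreliably in vivo. SR9243 acts systemically, though you'd need to confirm brain activity.

First, run concentration curves for Abca1 in your astrocytes while the core develops its assays. Assign each drug by whether it moves Abca1 above or below vehicle, because a review table's label doesn't guarantee direction. BE1218, for example, is listed as an inverse agonist but may partially induce ABCA1, which could leave you with two agonist groups.

Write a 12-mouse pilot into the amendment, with dose ranges, both routes and weight-loss endpoints. Give four mice each vehicle, GW3965 or SR9243 for three days, starting at 30 mg/kg daily. GW3965 is commonly gavaged in 0.5% methylcellulose, and SR9243 given intraperitoneally in 10% DMSO and 10% Tween 80 in saline. Check for precipitation, and give every mouse both vehicles so one control serves. Measure plasma and perfused brain drug levels, plus brain Abca1, 2 and 24 hours after the last dose.

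Then randomise the remaining 24, four per sex per group, for 14 days. That detects only large effects, so if SR9243 fails to lower brain Abca1, run 12 vehicle against 12 agonist and consider Abca1 heterozygotes later.

Collect CSF and plasma, perfuse with saline, and freeze brain and liver for drug levels, RNA, ABCA1 protein and liver triglycerides. Assess lipidation by native PAGE of fresh CSF or detergent-free brain extracts, practising on astrocyte medium first. Measure total ApoE too, because LXR also regulates its expression.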